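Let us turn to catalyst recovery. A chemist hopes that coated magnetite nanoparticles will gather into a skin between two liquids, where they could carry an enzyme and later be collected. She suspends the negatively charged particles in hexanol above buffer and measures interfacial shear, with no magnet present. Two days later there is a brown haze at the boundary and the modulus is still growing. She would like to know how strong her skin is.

She must first establish that she has a skin. Hexanol absorbs water, which may clump the magnetite and send it down onto an interface that repels it. That sediment also resists shear. Slow Stokes settling of isolated particles offers no protection, and presaturated hexanol could start the clumping earlier.

We are extrapolating from indirect evidence on silica in octanol, so her key experiment is direct observation. For two days, she follows haze and supernatant concentration in dry, damp and saturated hexanol, and dry hexanol over buffer, matching her cell's material and depth.

She estimates deposited layers as N ≈ ΔcH/(0.6ρd), using lost mass concentration Δc, oil depth H, particle density ρ and diameter d. Should water encourage settling, she dries the solvent and measures strength only before appreciable deposition.

She also runs pendant drops at several pH values against a blank, ideally with positive particles for comparison. Reduced tension, with impurities excluded, supports adsorption. Unaltered tension cannot rule out a few attached particles, but alongside her other observations it points to probable sedimentation.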